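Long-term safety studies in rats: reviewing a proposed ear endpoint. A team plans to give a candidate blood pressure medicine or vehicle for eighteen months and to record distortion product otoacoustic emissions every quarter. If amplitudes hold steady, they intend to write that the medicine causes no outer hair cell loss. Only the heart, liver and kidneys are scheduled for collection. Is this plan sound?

Add cochleae to the collection list and base the survival claim on cell counts. In aging mice that hear well while slowly losing apical cells, emissions can stay nearly youthful despite extensive outer hair cell loss. That is a risk for treated rats, and the present plan could not detect it.

1. Fix the recorded ears from both groups, plus ears from young rats of the same strain, because starting numbers differ between strains.
2. Label with anti-myosin VI and phalloidin to show the cell bodies and hair bundles.
3. Choose sites from apex to base with a rat frequency map, covering each recorded frequency. Mouse distances do not transfer, and a healthy base can accompany a depleted apex.
4. Count inner and outer hair cells separately over 100 μm per site, so that one type cannot mask loss of the other.
5. Calculate 100 × count / young mean at each site, then compare medicine with vehicle to separate treatment from aging.
6. Compare counts with amplitude changes. If only counts fall, use histology for later studies too.

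If counting is impossible, report the amplitudes and state that substantial outer hair cell loss cannot be excluded.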